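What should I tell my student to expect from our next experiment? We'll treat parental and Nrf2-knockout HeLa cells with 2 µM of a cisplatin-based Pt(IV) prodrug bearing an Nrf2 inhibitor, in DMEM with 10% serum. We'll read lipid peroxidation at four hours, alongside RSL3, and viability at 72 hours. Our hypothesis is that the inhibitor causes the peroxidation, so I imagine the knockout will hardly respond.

Before predicting, notice that your compound arrives inactive, and the gene you've removed helps maintain the machinery that unlocks it. In any such arrangement, the mutant can stay quiet simply because the active drug appears late or sparingly.

For you, unlocking means reducing Pt(IV). Cells without Nrf2 can have less SLC7A11, and restricting the cystine it imports can slow that reduction. So you may well see a flat four-hour response, but you could see it with a wrong hypothesis too, and mistakenly acquit platinum. The knockout might even lose more viability by 72 hours, since activation may only be delayed. Reports from other labs are inconsistent, so I can't promise either outcome.

Tell your student that a flat response leaves the mechanism open, even if the knockout's baseline is elevated and RSL3 pushes it higher. A glutathione reading won't close the question either way, as at least one Pt(IV) compound is reduced mainly by protein cysteines in cells.

Have them run 2 µM free cisplatin in both lines, since it needs no reduction. Then harvest each genotype at, say, two, four and 24 hours. Measure total platinum, and quantify intact prodrug and freed inhibitor by LC-MS. If the knockout takes up as much but frees less, activation is impaired. If both match, the missing response supports your hypothesis.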